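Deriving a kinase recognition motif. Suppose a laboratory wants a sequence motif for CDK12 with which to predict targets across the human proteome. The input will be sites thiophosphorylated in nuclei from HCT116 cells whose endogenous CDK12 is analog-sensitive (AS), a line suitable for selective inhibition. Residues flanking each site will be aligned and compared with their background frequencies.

A motif depends on the sites behind it. Although this line responds to inhibitor, its nuclei label too faintly to reveal even the RNA polymerase II C-terminal domain, an established substrate. Before collecting sites, express additional Flag-tagged CDK12-AS in the line. Expect about fourfold more candidates, with that domain among them. Verify expression by immunoblot and cyclin K association by Flag purification and mass spectrometry. Since surplus enzyme may label inappropriate targets, compare candidates with inhibitor phosphoproteomics at native kinase abundance, test key ones with purified enzyme, and build the motif from the supported sites.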